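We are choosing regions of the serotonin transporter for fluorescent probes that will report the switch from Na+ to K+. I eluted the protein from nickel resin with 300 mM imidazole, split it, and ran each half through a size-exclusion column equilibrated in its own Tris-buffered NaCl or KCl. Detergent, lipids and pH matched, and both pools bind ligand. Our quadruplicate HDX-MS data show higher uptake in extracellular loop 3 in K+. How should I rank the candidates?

Most people would start by ranking peptides on their K+ minus Na+ uptake, and that is right here.

That ranking can mislead when nickel eluate is merely diluted into each buffer. Imidazole can raise this transporter's exchange in K+, including in TM10 and the TM12/C-terminal helix, while scarcely changing it in Na+, so equal carryover need not cancel. Your size-exclusion runs removed the imidazole before labeling, and you need no add-back experiment.

Calculate ΔD = D(K+) − D(Na+) from the mean uptake of each peptide at each time. With four independent replicates per ion, its standard error is √(s²(K+)/4 + s²(Na+)/4), where s is the standard deviation. Keep differences that pass a significance threshold based on that error, favoring those seen at consecutive times and in overlapping peptides.

If loop 3 passes, attribute its change to the ion swap and put it on your list. Choose exposed residues there, then confirm that the labeled protein still binds ligand and that its fluorescence responds to the ions.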